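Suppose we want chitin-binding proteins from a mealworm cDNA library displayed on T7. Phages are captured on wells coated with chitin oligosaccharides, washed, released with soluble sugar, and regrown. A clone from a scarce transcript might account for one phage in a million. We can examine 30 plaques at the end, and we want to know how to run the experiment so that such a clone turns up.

Each round multiplies a rare binder's ratio to all other phages by a roughly constant factor, E, which combines capture, release, and growth. If its fraction is f, that ratio is R = f/(1−f). After n rounds, Rₙ = R₀Eⁿ, and therefore n = log(Rₙ/R₀)/log(E).

Sampling sets the target. Thirty plaques include the clone with probability 1−(1−f)^30, which is about 96% when f = 0.1. We therefore want Rₙ = 1/9.

For glycan binders, E may be just 10 to 15, multivalency notwithstanding. Substituting R₀ = 10⁻⁶ gives about five rounds. The conventional three would leave f near 0.001 to 0.003, with at most about a one-in-ten chance of detection. Every further hundredfold drop in starting abundance adds about two rounds, so plan eight if clones at 10⁻⁸ matter.

This range for E is tentative. To calibrate it, follow a known binder mixed into insertless phage by plaque PCR and compute E = (Rₙ/R₀)^(1/n). The constant-factor assumption also fails once fitter competitors dominate, after which additional rounds cannot rescue the clone.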